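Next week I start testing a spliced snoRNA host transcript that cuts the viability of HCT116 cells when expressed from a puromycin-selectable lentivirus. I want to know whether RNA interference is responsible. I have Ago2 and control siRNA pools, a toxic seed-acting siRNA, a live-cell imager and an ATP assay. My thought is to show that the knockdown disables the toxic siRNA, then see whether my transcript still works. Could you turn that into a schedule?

You need two more viruses: a seed-acting shRNA, such as shL3, and a scrambled shRNA. In HCT116 derivatives, removing Ago2 protects against transfected seed-acting siRNAs, but lentiviral shRNAs remain toxic. Disabling your siRNA therefore cannot show that an expressed RNA has lost access to RNAi. Labs have had mixed results with this, so the hairpins are your check on what happens in your hands.

1. On day 0, reverse-transfect 150,000 cells per well of a 24-well plate with 25 nM Ago2 or control pool.
2. On day 2, transduce both sets in 8 µg/ml polybrene. Separate wells get transcript virus or empty vector at 50% by volume, or shL3 or scrambled virus at MOI 3.
3. In parallel, reverse-transfect spare knockdown and control cells with 10 nM toxic or non-targeting siRNA, and read their ATP 96 hours later.
4. On day 4, confirm Ago2 depletion by western blot.
5. On day 4 or 5, begin 48 hours of selection of the transduced cells in 2 µg/ml puromycin, then reseed in quadruplicate.
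6. Image confluency every 4–6 hours, and read ATP 120 hours after reseeding.
7. Normalize each treatment to its own negative control within the same knockdown condition.

Open the shL3 data before the rest. If knockdown rescues shL3 and leaves your transcript toxic, you have evidence against RNAi, though short of proof, since identically delivered hairpins can differ in Argonaute dependence. A rescue of the transcript itself supports RNAi regardless of shL3.

The outcome to plan for is that the siRNA is disabled and shL3 keeps killing. Should your transcript keep killing too, report that Ago2 knockdown does not rescue it and that RNAi remains an open possibility. Package both hairpin viruses this week so that all four viruses go on together.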